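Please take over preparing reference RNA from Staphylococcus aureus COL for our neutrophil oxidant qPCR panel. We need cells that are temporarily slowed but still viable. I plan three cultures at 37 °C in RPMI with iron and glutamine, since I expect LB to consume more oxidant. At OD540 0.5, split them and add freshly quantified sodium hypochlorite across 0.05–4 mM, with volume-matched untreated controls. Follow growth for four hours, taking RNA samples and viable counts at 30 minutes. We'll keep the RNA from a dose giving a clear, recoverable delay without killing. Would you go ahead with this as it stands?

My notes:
RPMI should consume less oxidant than LB, but it is hardly inert. Methionine and cystine will take the first portion of hypochlorite, and roughly 2 mM glutamine plus the other amino acids will turn much of the rest into chloramines within seconds. So the lowest doses may do nothing, and at effective doses COL will largely meet secondary oxidants. Does that spoil the material? It would if we were claiming a response unique to free HOCl. We need reference RNA for a neutrophil oxidant panel, though, and neutrophil HOCl also forms chloramines, which drive overlapping thiol and protein damage responses. Moving to buffer would add starvation and remove the growth I need to measure.

Then there is whether the range survives that consumption. It spans eightyfold, and the top is well beyond the sulfur scavengers, so it probably brackets the transition from no effect to killing. Iron may add some secondary chemistry, but the dose is chosen from the behavior of these cells in this medium, at a fixed density and with freshly measured stock. I don't need to know how much free oxidant remains.

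Could a delay really be killing followed by regrowth of survivors? Optical density alone would confuse the two, but the 30-minute counts come from the same cultures as the RNA, and I can read them against the density at dosing. Chloramine transferred with the sample will be diluted many thousandfold before plating, so it is unlikely to depress those counts.

Timing also looks reasonable. Some early transcripts may have peaked by 30 minutes, but cells still held back by oxidant should still be expressing their defenses. Sampling every dose means I will already have the right RNA when the curves finish.

I'm fairly sure this will deliver what we need. I'll run the three cultures as written and keep the RNA from the dose that reproducibly slows growth, preserves counts and allows recovery.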